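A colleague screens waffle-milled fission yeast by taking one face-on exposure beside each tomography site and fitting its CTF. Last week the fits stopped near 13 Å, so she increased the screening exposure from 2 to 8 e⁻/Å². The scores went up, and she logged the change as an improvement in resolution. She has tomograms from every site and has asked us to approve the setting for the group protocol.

Each power spectrum sums signal from every depth, and hence many defocus values, which probably erases the outer rings in thick lamellae. Across this exposure range, additional electrons lift the score while fitted resolution barely moves, so her log entry is unsupported. She should plot the fitted resolution itself against thickness from the adjacent tomograms, read off the thickness she needs, and polish her waffles down to it. Because that relationship is only correlational, approve a change once thinner lamellae give longer fits at the same exposure.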